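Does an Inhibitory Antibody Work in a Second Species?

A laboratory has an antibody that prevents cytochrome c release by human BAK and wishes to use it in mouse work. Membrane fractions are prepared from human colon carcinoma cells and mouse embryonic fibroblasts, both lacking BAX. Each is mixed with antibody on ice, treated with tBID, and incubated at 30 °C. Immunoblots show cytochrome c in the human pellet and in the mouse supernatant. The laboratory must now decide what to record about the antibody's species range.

Cytochrome c release is irreversible, so the blot reflects only the antibody that bound in time. An ortholog that binds slowly may remain mostly free on ice. Warming after tBID addition starts a race between binding and activation, and activation can destroy a conformational epitope. The human control proves that the antibody works, but not that the conditions suit mouse BAK. The essential precaution is to **let the antibody bind at assay temperature before adding the activator.**

1. Divide each species' membranes between ice and 30 °C. Pre-incubate for 30 minutes with 5 µg of antibody per 50 µL. These are starting conditions and have not been optimized.
2. If rate constants are known, estimate equilibrium occupancy as C/(C + KD), and the time to reach 95% of it as 3/(kon × C + koff). C is the concentration of antibody binding sites, assumed to be in excess. Constants for soluble protein at 25 °C are rough guides for membranes and do not apply on ice.
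3. Add tBID and measure release. Include equally warmed samples without tBID, with and without antibody, since heat can activate BAK, as it does at 43 °C.
4. Examine a portion from each pre-incubation by native gel shift. Binding and inhibition should rise together.
5. If protection is partial, lengthen the pre-incubation until binding plateaus, then add more antibody. Time cannot correct low equilibrium occupancy.
6. State the conditions with the conclusion. A negative obtained only on ice is inconclusive.

Support for this precaution comes from one antibody, 14G6, which blocks human BAK after cold pre-incubation but needs 30 °C for mouse BAK. A more tightly held loop beside the epitope is a possible cause, so similar contact residues do not guarantee similar binding. Warming cannot supply a missing epitope, is unsuitable for samples that deteriorate, and is unnecessary if cold binding is complete.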